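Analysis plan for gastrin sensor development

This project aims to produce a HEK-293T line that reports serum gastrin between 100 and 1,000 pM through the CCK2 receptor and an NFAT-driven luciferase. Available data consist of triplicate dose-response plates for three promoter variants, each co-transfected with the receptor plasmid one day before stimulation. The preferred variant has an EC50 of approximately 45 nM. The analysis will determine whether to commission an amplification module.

The decision will rest on cells with an integrated receptor, because transient EC50 values can be over a hundredfold too high and DNA titration may not correct them. We will introduce the receptor by Sleeping Beauty transposition, select for about ten days, and transfect the reporter into the pool. Hill fits spanning 1 pM to 10 µM will be compared with parallel transient fits across independent runs. No correction factor will be used, since the effect's generality is uncertain. Amplification will proceed only if stable cells lack graded target-range responses exceeding the vehicle mean plus three standard deviations.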